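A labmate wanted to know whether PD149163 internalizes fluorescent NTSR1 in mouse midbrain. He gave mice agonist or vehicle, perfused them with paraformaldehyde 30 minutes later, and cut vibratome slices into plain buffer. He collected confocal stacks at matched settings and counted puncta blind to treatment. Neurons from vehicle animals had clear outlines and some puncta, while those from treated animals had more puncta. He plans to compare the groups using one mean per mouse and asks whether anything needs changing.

Most people would simply compare treated animals with vehicle animals, and here that is correct.

Extra care is needed when NTSR1 is imaged in living slices. Cutting live tissue probably releases endogenous peptide, which can draw receptors inside before the baseline and reduce the apparent response. Such slices are recovered in 1 μM SR48692, and the antagonist is removed only for imaging.

His brains, however, were fixed before they met the blade. Fixed neurons cannot traffic receptors, so sectioning could not have created these puncta, and an antagonist in the collection buffer would accomplish nothing. Some intracellular receptor is normal, and the vehicle group accounts for that background along with the effects of handling and perfusion.

He should proceed with his analysis. That means applying the same size and intensity criteria to every stack, sampling matched anatomical levels, and averaging cells within each animal. He can then report the difference between groups with a confidence interval, treating the mouse as the independent unit. His preparation can stay as it is.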